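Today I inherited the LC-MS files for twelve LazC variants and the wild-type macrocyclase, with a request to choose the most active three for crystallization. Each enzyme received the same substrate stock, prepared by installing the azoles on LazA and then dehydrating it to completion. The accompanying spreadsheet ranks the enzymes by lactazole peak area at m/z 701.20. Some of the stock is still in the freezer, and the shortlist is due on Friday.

Before ranking anything, I need to know what these enzymes were fed. The stock was dehydrated without LazC, and having azoles in place does not stop the normally spared serine from reacting. I expect all five free serines to be converted, making the principal product Dha4-lactazole at 692.20. The spreadsheet probably tracks a minor species.

I will measure the frozen stock first. A mass about 90 Da below the azole intermediate confirms five dehydrations, whereas 72 Da indicates four. Next I will reintegrate 692.20, 701.20 and 710.21 in 0.1 m/z windows and assign the dominant peak by MS/MS. I can then rank on that peak relative to wild type, checking that leader amide release and leftover precursor agree.

That shortlist will describe activity on an overdehydrated substrate. If we care about making native lactazole, I must retest with all enzymes present from time zero. Simply adding each variant with the dehydratase after azole formation would not do, because even wild type then gives mostly the +18 Da compound.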